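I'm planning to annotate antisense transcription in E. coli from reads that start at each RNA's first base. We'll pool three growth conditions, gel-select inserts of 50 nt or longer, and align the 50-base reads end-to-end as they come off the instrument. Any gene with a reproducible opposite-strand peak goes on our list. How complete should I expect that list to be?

Before you see any peak, every read will have faced a yes-or-no test designed for the standard molecule. Tests like that remove unconventional cases together, leaving survivors that seem to confirm the standard. Single-cell analysts risk this when they discard expression patterns that fit no known pathway. Some reflect real variability, perhaps because different cells activate different genes.

Your test is a 50-base genomic match. A 25-nt insert gives a read that is half adapter, so it fails. Antisense sites represented mainly by such inserts would be missing, and you might wrongly annotate those genes as having none. I can't predict how many there are.

Don't rely on the gel to prevent this. Size-selected libraries can still have 3′ adapter in around half their reads, although that figure rests on little evidence. Search for your actual adapter, as default checks can miss custom tails. Clip it off and realign, then match the remainder by successively shorter 5′ prefixes, down to about 15 nt. Call peaks separately for full-length and adapter-confirmed short inserts, which can mark different sites, and state in the annotation which class supports each.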